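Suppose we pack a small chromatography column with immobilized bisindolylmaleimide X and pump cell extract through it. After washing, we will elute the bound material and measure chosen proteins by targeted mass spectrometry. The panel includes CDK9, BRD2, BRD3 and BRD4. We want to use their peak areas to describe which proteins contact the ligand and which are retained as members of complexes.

Start from what contributes to a BET protein's peak area. To a first approximation, S = B + D + K + C, where B is matrix background, D is bromodomain binding to the ligand, K is carriage by a kinase, and C is carriage by other complexes or chromatin.

Detecting CDK9 makes K possible but doesn't make D zero. Direct capture is established for LY294002 beads in lysate. Bisindolylmaleimide X beads enrich the trio more weakly and less certainly, by an unresolved route, so the following is a starting point for your column.

A ligand-free column gives B. Free ligand can suppress D and K together, so it cannot separate them. Saturating JQ1 blocks D, whereas MgATP removes K provided that it displaces the kinase.

Load equal portions of extract with vehicle, JQ1 or MgATP, and calculate R = (S with competitor − B)/(S with vehicle − B) for each protein clearly above background. Direct binding predicts BET values near 0 with JQ1 and near 1 with MgATP, with CDK9 showing the opposite pattern.

Before those runs, record co-enriched BET proteins as putative direct binders, leaving K and C open.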